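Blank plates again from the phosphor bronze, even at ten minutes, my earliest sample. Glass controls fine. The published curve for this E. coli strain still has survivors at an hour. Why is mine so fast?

My best bet is that your inoculum is drying, whereas the published curve used a wet one. Copper alloys can kill in minutes when dry but take an hour or more when wet. In order, I'd check these:

1. The drop may be too small or thinly spread. Match the published volume and area, and use a humid box.
2. Copper may keep killing after sampling, which glass controls cannot reveal. Recover into Dey-Engley broth and plate promptly. To check, add about 100 cells to a plating aliquot of wash from a bronze coupon exposed to sterile buffer, hold for your usual delay, and compare with a glass wash.
3. Your inoculum may be more vulnerable. Broth binds copper, so washed cells die much faster, as can agar-grown or exponential-phase cells. Match the published growth method (plate or broth), medium, density and culture age. On wet copper, growth method can affect the log kill much more than density does. That varies between labs and may differ on bronze, so check by changing each separately.
4. Freshly abraded or acid-cleaned bronze may release more copper, so match the preparation too.

Next time, compare your current method with a covered, humid drop at 0, 2, 5, 10, 30 and 60 minutes, plating undiluted wash too. A blank at zero points to recovery or carryover, while survival only in the humid drop points to drying. If conditions match and neutralisation passes, accept the faster rate and sample earlier.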